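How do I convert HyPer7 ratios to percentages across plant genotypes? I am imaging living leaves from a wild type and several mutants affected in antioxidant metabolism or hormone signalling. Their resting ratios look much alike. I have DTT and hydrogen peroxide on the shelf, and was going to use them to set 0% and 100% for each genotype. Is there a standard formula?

Use 100 × (R − Rmin)/(Rmax − Rmin), but test your minimum first. When redox balance is altered, as with salicylic acid depletion, DTT can push HyPer7 towards oxidation, and ordinary resting ratios give no warning. Suppose R is 1 and Rmax is 3. A floor of 0.5 gives 20%, whereas a false floor of 1.4 gives −25%.

1. Infiltrate 10 mM DTT or mock solution in every genotype, compartment and condition, and read at three minutes. DTT qualifies only where it lowers the ratio.
2. Separately, express ascorbate peroxidase in the sensor's compartment, with a no-enzyme control. Never add DTT on top, as this can drive the ratio up. Whichever treatment reliably lowers the ratio further supplies Rmin.
3. Read Rmax three minutes after 10 mM peroxide, without the added enzyme, checking saturation over 0.1–10 mM.
4. If any mutant has no usable floor, put everything on wild-type endpoints and say so. Should maxima differ, report ratios relative to wild-type mock.

The reversal is known from one species at one dose, so let step 1 decide for your plants.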